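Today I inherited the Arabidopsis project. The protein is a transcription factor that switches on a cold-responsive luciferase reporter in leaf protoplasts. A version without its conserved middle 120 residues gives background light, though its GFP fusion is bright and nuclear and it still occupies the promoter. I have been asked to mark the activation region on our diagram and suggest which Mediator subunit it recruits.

I can't mark anything yet. A nuclear, promoter-bound mutant could still carry the real activation region, crippled by the loss beside it. I'll walk abutting 15-residue deletions through the middle and out past both edges, then try promoter-targeted pieces without the middle. If only an outside window matters, and a piece containing it activates alone, my label goes there.

Any dead window also gets a scrambled version of its original length, particularly if it joins domains. Restored light would suggest a spacer, for activation only, so I'll check other functions individually. Mediator can wait.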